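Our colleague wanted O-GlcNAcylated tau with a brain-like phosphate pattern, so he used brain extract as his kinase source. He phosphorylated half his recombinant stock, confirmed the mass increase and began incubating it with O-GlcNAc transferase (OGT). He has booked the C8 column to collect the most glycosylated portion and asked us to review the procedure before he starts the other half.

The column is unlikely to deliver that portion. With extract, just as with purified ERK2, phosphorylation leaves C8 unable to enrich the sugar detectably. A handful of phosphates is enough, probably because their varied arrangements hide a small retention difference. Even heavy phosphorylation improves OGT's output by only about 40%.

He should give the remaining half three days with OGT and UDP-GlcNAc at 31°C, heat and clarify it, and collect narrow C8 cuts. Each cut's mass gain divided by 203 Da gives its average sugar count. Sugar-poor cuts should be dried, desalted and sent through OGT and the column again. He can expect to retain about a third of the protein.

Only then should the desalted, enriched pool meet the extract, with 10 µM PUGNAc to inhibit its O-GlcNAcase. Overall phosphorylation should change little, although sites near the sugar may be reduced and GSK3β may be blocked, so he needs an unglycosylated control.

The net occupancy benefit is not well established. Comparing the sugar counts of his two halves will show it for his preparation.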